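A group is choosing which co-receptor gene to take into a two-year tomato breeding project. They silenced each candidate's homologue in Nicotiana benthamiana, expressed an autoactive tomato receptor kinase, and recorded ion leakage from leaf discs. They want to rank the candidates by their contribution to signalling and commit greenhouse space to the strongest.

To derive a ranking, approximate leakage above background as L = R × a, where R is receptor abundance and a is signalling per receptor. Halving either term halves L, so a candidate that merely supports accumulation could rank first. Silencing can lower R even if kinase-dead receptor accumulates better, because removing a partner differs from stopping catalysis.

Therefore, measure R in every knockdown. Then co-express each candidate's dominant-negative and wild-type forms in unsilenced leaves, matching receptor levels. Immunoprecipitate the receptor and divide its phosphostain intensity by its total-protein intensity. Prioritise candidates whose dominant-negative form reduces both that ratio and leakage.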